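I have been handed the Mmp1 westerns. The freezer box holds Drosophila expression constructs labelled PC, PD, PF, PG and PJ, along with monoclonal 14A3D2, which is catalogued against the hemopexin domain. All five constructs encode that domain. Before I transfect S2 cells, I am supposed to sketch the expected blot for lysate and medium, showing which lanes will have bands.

A band appears when a protein carries the one small site this clone binds, and that site could lie anywhere in the material used for immunization. The catalogue's domain name is only a summary, so I cannot promise five positives.

I should translate the inserts first. PD, PF and PG encode one protein, which leaves me three to consider. Then comes the important part, aligning each against the entire immunogen. PF is the immunizing isoform, so all three of its names count as positive. PC shares about 30 residues with it past the hemopexin domain, and PJ lacks them. This antibody recognizes PC but misses PJ, which points to that stretch, although I would need a deletion or peptide competition to confirm it.

To check our stocks, I will express tagged versions separately beside empty vector, putting PC's tag just upstream of its GPI signal. Two-color probing with 14A3D2 and rabbit anti-tag should leave PJ with tag signal only.

My sketch will put PC mostly in lysate, and secreted PF about 9 kDa below its cellular form.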